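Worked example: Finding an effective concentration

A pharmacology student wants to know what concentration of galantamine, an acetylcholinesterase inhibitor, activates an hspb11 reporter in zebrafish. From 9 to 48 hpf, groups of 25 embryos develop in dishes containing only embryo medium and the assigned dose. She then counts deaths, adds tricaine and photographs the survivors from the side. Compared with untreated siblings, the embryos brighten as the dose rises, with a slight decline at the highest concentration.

The first thing to establish is whether the muscles were free to respond during exposure. This reporter appears to be driven by muscle hyperactivity. When embryos are kept in tricaine during induction, neither acetylcholinesterase inhibitors nor mild heat raise the signal, and an active treatment looks inert. Here the dishes held only medium and drug, and the anesthetic arrived after the fluorescent protein had accumulated. The images are therefore suitable for ordinary dose-response analysis, and nothing needs repeating.

First, outline the same trunk region in each image and measure its mean fluorescence. Muscle and notochord can share one outline because they respond similarly to such chemicals.

Second, calculate the response at each concentration:

Fold induction = mean fluorescence of treated embryos ÷ mean fluorescence of untreated embryos.

Third, choose a threshold that lies beyond the variability of the controls. A value of 1.5-fold is reasonable if untreated embryos cluster well below it. Strong responses reach only about threefold, so a much higher threshold would discard real effects.

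Fourth, plot fold induction against log concentration and fit a curve that is allowed to turn downward. Bell-shaped responses occur in this assay, and forcing a plateau can distort the estimate. Read off the concentration at which the rising limb crosses the threshold.

Fifth, compare that concentration with those that killed embryos. A wide gap means that the reporter detects an effect well below lethality, whereas a narrow gap means that it gives little early warning.

The student can report the threshold concentration and this margin as her result. Brighter fluorescence does not by itself demonstrate damaged muscle. If she later wants to know about structural injury, she should assess it separately by birefringence under polarized light.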